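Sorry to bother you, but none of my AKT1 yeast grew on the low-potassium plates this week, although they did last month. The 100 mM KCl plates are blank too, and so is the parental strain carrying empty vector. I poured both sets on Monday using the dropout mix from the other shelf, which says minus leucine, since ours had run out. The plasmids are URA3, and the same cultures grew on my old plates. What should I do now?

It's almost certainly the dropout mix. Most laboratory trk strains are leu2 mutants, and a URA3 plasmid won't let them grow without leucine. That explains why even the controls and 100 mM plates are blank, so your AKT1 strains should be fine.

1. Get minus-uracil mix and repour both sets with last month's recipe. If you can't borrow any, make it from individual supplements to suit your strain's genotype, typically 100 mg/L leucine and 20 to 40 mg/L each of histidine, tryptophan and adenine, plus methionine or lysine if needed.
2. Don't rescue Monday's plates for the experiment. That mix contains uracil, so adding leucine would restore growth without selecting for your plasmid.
3. To confirm the cause while you wait, spread about 250 µL of sterile 10 mg/mL leucine on one spare 100 mM plate, let it dry, and streak it alongside an untreated one. Growth only with leucine after two or three days at 30°C settles it. If neither grows, check that the nitrogen source, sugar and KCl went in.
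4. Start fresh cultures from your old plates in minus-uracil medium with 100 mM KCl. Wash twice in sterile water, adjust to OD600 1, and spot tenfold dilutions on both new sets, including empty vector.

Keep one of the old plates as a comparison for the new batch, if you have any unused.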